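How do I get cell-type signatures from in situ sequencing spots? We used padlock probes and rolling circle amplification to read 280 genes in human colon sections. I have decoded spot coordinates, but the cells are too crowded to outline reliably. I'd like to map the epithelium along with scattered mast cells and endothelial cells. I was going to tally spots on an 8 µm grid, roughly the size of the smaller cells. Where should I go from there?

Choose the grid width first, by running independent component analysis (ICA) at several widths and counting the genes behind each component. Your chemistry yields sparse spots from a limited panel, just as hybridization imaging does. An 8 µm square will seldom contain several markers of one cell type, and ICA may then treat each gene as its own source. Around 40 µm is a better first guess. Those squares contain mixtures, but ICA can unmix them and still find scattered cells.

1. Sum spots into squares of 10, 20, 30, 40, 60 and 90 µm, excluding squares with under five spots.
2. Apply sctransform to each matrix, retain all 280 genes, and ask FastICA for about 100 components. Asking for too few leaves signals fused.
3. Set each component's sign so that its largest absolute weight is positive. Keep it if its kurtosis exceeds 3.
4. For every gene in a component, calculate z = (loading − mean loading) / standard deviation of loadings. Call the gene a contributor if |z| ≥ 3.
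5. Graph two fractions against width: components with exactly one contributor, and components with no more than three.
6. Find where the curves turn sharply upward as squares shrink. Pick a clearly larger width that still shows the tissue layers you need.
7. Label components using their contributors and maps, checking that mast cells and endothelium each have several consistent markers. Merge duplicates, and remove artifacts, uninterpretable components and those limited to a few squares.
8. Cluster on what remains. Clusters may be neighborhoods, so locate particular cell types using component weights.

Don't pick the grid with the highest kurtosis or purest squares, since both can reward nearly empty bins. The lower limit probably shifts with detection efficiency, so let your own curves overrule my 40 µm guess. For measurements of individual cells, you will still need segmentation.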